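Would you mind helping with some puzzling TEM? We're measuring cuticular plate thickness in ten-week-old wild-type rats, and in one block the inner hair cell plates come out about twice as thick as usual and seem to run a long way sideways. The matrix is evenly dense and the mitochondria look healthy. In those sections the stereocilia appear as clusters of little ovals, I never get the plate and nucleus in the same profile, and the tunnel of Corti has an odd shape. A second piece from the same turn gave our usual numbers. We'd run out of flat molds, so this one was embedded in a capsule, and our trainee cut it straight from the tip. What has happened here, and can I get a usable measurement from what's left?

The block has almost certainly been cut obliquely. The piece probably settled at an angle in the capsule, so cutting from the tip took you slantwise through the plate. That explains the oval stereocilia, missing nucleus and odd tunnel, and a cut about 60 degrees off perpendicular would double the apparent thickness. With healthy ultrastructure and a normal neighboring piece, there's no reason to suspect pathology.

You can probably still get a measurement, since thin sectioning uses very little tissue.

1. Examine the block under a dissecting microscope, lit from the side or below, to see how much remains and which way the hair cell rows run. A drop of immersion oil helps you see through rough resin.

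2. Reorient for a radial section, perpendicular to both the rows and the reticular lamina. The holder and knife can handle a correction of roughly 10 to 20 degrees, but you'll probably need more. Saw off the tip with a generous margin and glue it to a blank block with epoxy, or re-embed it in a flat mold and cure at 60 °C for 24 to 48 hours if it's an epoxy resin.

3. Cut 0.5 to 1 micron sections, stain with toluidine blue and compare them with your good block. Adjust a few degrees at a time until you see a triangular tunnel and an inner hair cell with its bundle, plate and nucleus together.

4. Take thin sections, and measure only profiles with lengthwise stereocilia and rootlets entering the plate. Measure perpendicular to the apical membrane at your usual landmark, applying the same criteria to every block.

I would exclude the existing measurements and record the reason. Correcting them from the shape of the ovals is unreliable because stereocilia don't stand exactly perpendicular to the plate. If too little tissue remains, the second piece already represents that animal and turn.

Next time you're out of molds, embed in the flat lid of an inverted capsule with its tip cut off.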